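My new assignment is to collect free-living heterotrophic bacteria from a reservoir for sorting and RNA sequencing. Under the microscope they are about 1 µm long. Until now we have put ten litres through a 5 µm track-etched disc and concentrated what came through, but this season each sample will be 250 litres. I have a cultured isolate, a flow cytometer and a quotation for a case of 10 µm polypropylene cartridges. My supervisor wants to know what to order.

The count in a final concentrate reflects whatever survives two stages, the prefilter and the concentrator. Our disc has discrete holes that let small bacteria through. A cartridge makes them travel through layers of fibres, where they can lodge, and its rating only tells me which large particles it stops. Even at 20 µm, pleated or otherwise, I could lose a third to a half of the cells. I will set that quotation aside and work as follows.

1. I will buy a few 35 µm pleated polypropylene cartridges, since that grade can pass small cells about as well as our disc.
2. I will dilute the isolate in freshwater medium and pump it through the whole rig at field speed, with replicate runs for both cartridge and disc.
3. I will count the feed and the concentrate by cytometry. Recovery is (recovered concentration × recovered volume) / (input concentration × input volume).
4. I will divide cartridge recovery by disc recovery to allow for concentrator losses. A ratio near one passes, while a clear shortfall sends me to a coarser grade.
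5. Before ordering a case, I will repeat this with 250 litres of reservoir water, because accumulated debris may alter retention.

The support for 35 µm is narrow and comes from a marine cyanobacterium, so my own counts must decide. I cannot assume it covers bacteria attached to particles.

More algae will get through, and the sorter will have to remove them, since this prefilter gives no sharp size cut. For RNA, I will use a 0.2 µm hollow-fibre concentrator behind a bubble trap, flash-freeze within about 20 minutes of starting, and later sort quickly into tubes on dry ice. Handling can itself shift expression, so I will keep an unprocessed control for comparison.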